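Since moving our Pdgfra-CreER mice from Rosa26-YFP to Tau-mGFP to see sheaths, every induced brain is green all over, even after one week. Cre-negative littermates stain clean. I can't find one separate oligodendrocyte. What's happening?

Most likely it's the driver and reporter pairing, so check which Pdgfra line you have. The efficient Bergles Pdgfra-CreER (the Kang line) is OPC-specific with Rosa26-YFP, but can give widespread, seemingly nonspecific GFP with Tau-mGFP. The cause is uncertain, and fewer tamoxifen doses are unlikely to help. If that's your line, trace with the less efficient Richardson Pdgfra-CreERT2 (the Rivers line), which labels a subset of OPCs and their progeny. Pilot it at days 7 and 30 before breeding cohorts. If you're also deleting a gene, confirm the phenotype using the Bergles driver with EdU and CC1, since partial deletion can hide an effect.

Meanwhile, look at a thin cortical section at high magnification and low gain, costained for PDGFRα, MBP and NeuN. Also process a Cre-positive, reporter-positive mouse that has never had tamoxifen or shared a cage with dosed animals. Together, these should help separate the possibilities:

- If the uninduced brain is nearly clean and induction labels neurons or other cells outside the lineage, change driver.
- If the induced signal is confined to OPCs, oligodendrocytes and sheaths, it may be crowding, since membrane GFP fills every process. Try single injections of about 5, 20 and 50 mg/kg in two mice each, and collect at three to four weeks so that sheaths can mature.
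- If OPCs are brightly green and tile the tissue, you may have a ubiquitous membrane reporter such as mT/mG. Look for native red fluorescence in a Cre-negative carrier and confirm by allele-specific PCR. The same titration should help, though you may need to go lower.
- If the uninduced brain is also green, recombination is happening without tamoxifen. Green glia suggest CreER leak, while widespread green neurons and axons suggest germline or early embryonic recombination. Your clean littermates argue against an inherited recombined allele only if they carry the reporter. Rebreed from Cre-negative carriers with clean relatives, bringing Cre in through the other parent, though this won't fix the pairing itself.

For tracing, start in the upper cortical layers, where myelin is sparse, with confocal stacks through sections about 100 microns thick. If leak alone gives a few isolated oligodendrocytes, they are usable for morphology, although you won't know their age. For true crowding at even the lowest dose, you can also induce later or pilot another less efficient driver such as NG2-CreER.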